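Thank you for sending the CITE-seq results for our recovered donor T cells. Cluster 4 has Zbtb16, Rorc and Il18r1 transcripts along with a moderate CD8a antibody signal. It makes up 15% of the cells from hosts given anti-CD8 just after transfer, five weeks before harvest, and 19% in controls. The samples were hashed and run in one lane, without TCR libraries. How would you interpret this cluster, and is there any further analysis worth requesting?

Cluster 4 most likely contains type 17 innate-like T cells. MAIT17, NKT17 and IL-17-producing gamma delta cells all share this programme, so those three genes cannot establish the lineage.

I would not call them CD8-positive yet, since a moderate antibody signal may be background. However, their presence after anti-CD8 does not make them CD8-negative. In Rag2/Il2rg knockout hosts, a brief, early course can remove conventional CD8 cells while transferred lung MAIT cells still establish a roughly normal CD8-positive fraction. That may apply here, depending on your cells, hosts and dosing. Whether they escape depletion, regrow or acquire CD8 is unclear.

First, request a comparison of their CD8a signal with that of conventional CD4 and CD8 cells and any isotype controls, alongside Cd8a and Cd8b1 transcripts, after removing doublets. A signal matching CD4 cells without either transcript suggests background, while Cd8a alone suggests CD8 alpha homodimers. Also request frequencies per mouse, if individually hashed, and check whether conventional CD8 cells fell, which is the better test of whether the antibody worked. Without replication and absolute counts, 15% versus 19% shows neither depletion nor resistance.

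For lineage, look at Trdc versus Trac, then Trav1 for MAIT and Trav11 for iNKT cells, remembering that V genes often go undetected. If the run used 5' chemistry, leftover amplified cDNA can still yield TCR libraries, which would be the most useful addition. Otherwise, stain spare cells or the next cohort with MR1 and CD1d tetramers plus antibodies to gamma delta TCR, CD8a and CD8b.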